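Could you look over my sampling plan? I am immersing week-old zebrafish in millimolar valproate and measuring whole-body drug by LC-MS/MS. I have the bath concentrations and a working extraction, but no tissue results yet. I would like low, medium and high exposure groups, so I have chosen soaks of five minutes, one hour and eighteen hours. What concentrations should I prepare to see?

Measure the time course before labeling those groups. Uptake and elimination can shift in living larvae, so the longest soak may leave as little drug as the shortest. Plan for a few percent of the bath concentration at one hour, and about a third of that at both five minutes and eighteen hours. Add collections at 30 minutes, 3 hours and 8 hours to find the peak, and calibrate in larval matrix for 0.1–10% of the bath. Not every laboratory sees this pattern, so rank your groups by your own measurements.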